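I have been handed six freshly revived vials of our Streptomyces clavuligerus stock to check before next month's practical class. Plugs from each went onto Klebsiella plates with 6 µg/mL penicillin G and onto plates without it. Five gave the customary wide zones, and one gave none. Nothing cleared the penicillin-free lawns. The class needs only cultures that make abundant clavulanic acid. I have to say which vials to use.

Does that blank need another look? It would if I were searching for weak inhibitors, because they can go unseen at 6 µg/mL even beside a large control zone. Then I would compare 0, 6 and 60 µg/mL before scoring it.

But I am choosing cultures for abundant clavulanic acid, which the usual dose detects well. Faint activity at 60 would not make the sixth vial useful to the class. I will use the five with wide zones and log the sixth as lacking strong production under these conditions.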